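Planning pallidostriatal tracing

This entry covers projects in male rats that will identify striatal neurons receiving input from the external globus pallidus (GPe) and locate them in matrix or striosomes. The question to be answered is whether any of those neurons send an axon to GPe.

1. Decide whether stray retrograde cells could supply the answer. Excluding AAV1 is premature for broad maps of this pathway, where its labeling favors matrix as GPe boutons do. For those, check it against tracers in both directions, because labs' results conflict. This project asks about axons returning to GPe, so every backfilled cell would look like a closed loop.

2. Keep the usual rule against using AAV1 to mark recipients. Even a bouton-like distribution could hide enough retrograde cells to create a positive result.

3. Inject a conventional retrograde tracer suited to live slices, such as fluorescent beads, into GPe. This identifies the outgoing connection independently.

4. Express channelrhodopsin in GPe neurons and record from tracer-positive striatal cells while stimulating pallidal axons. Verify that striatal neurons lack opsin, since their local collaterals could imitate the input.

5. Fill the recorded cells and stain for mu-opioid receptor to assign compartments. Score a neuron as part of a loop when it has both tracer and a monosynaptic response.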